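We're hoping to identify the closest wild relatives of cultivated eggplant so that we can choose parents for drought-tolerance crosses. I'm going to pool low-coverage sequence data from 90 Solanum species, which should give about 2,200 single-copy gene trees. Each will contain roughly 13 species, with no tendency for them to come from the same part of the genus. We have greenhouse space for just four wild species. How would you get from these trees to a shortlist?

Your shortlist depends on the branches around eggplant, and you will be estimating them from genes with about 85% of species missing in a scattered pattern. Build the species tree with three programs: Asteroid, unweighted ASTER and ASTRAL-III.

You may be advised to use hybrid weighted ASTRAL alone. It does give better trees than unweighted ASTRAL-III when simulated genes lose 20–60% of their species at random, but at 80% it gives somewhat worse ones, and we don't know why. ASTRAL-III needs company because it too can mislead when coverage gets very thin.

Feed all three your original gene trees, as adding IQ-TREE supports afterward can force false resolutions of polytomies. If the outputs coincide, read the relatives from that tree after rooting it. If not, repeat ASTRAL-III with the Asteroid tree supplied through `-e` to widen its search, and keep the new result if the quartet score goes up.

Give greenhouse space first to species that all three methods place closest to eggplant. Record those whose positions still vary as uncertain, and fill any spare places from among them.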